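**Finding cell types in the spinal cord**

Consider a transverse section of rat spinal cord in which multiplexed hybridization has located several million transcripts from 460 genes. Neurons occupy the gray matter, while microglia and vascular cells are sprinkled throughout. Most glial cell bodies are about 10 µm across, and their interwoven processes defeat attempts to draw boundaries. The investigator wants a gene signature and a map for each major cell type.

It is tempting to lay down a grid with one square per cell. Such squares mostly catch fragments, however, and independent component analysis (ICA) may then return individual genes as sources, probably because related markers are seldom detected together. Squares near 40 µm collect enough molecules to reveal that covariation, and ICA can still separate microglia from their neighbors.

The width is therefore chosen by counting genes. Prepare grids of 10, 20, 30, 40, 60 and 90 µm, retaining squares with at least five transcripts. Normalize every gene with sctransform and extract about 100 components using FastICA. Orient each so its most extreme weight is positive, and require kurtosis above 3. A gene contributes when its loading lies at least three standard deviations from the component's mean.

As squares shrink, watch for a steep climb in the proportions of components with one contributor and with three or fewer. Select a width well above that climb that preserves the anatomy of interest, and verify that scattered types have several coherent markers. Maximizing kurtosis would favor the smallest, least interpretable grids. Each new tissue or panel needs its own sweep.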